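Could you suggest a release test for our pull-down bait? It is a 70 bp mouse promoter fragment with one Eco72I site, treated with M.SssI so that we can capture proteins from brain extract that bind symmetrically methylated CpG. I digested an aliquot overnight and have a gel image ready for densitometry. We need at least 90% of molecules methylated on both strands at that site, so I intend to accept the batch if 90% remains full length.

That threshold could pass bait that is only 80% fully methylated, because some molecules methylated on one strand survive too. At 1.8 units of Eco72I per pmol for 16 hours at 37 °C, expect roughly half of hemimethylated DNA to be cut, whichever strand is marked. Unmethylated DNA is cut completely, and fully methylated DNA resists. Neither a methyl beside the cleaved bond nor a modest enzyme excess guarantees strong protection.

1. Anneal unmethylated, top-methylated, bottom-methylated and fully methylated controls with your promoter's flanks.
2. Find conditions that completely cut the first and spare the last.
3. Measure h, the fraction cut in the hemimethylated controls, since one half is only a rough guide.
4. Digest fresh bait identically and measure its cut fraction, C. Incomplete methylation lies between C and C/h.
5. Release the batch only if C/h is at most 0.10. With h near 0.5, that requires about 95% intact.

Also check that MspJI cuts the bait and spares the unmethylated control. This confirms methylation, though it cannot establish symmetry.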